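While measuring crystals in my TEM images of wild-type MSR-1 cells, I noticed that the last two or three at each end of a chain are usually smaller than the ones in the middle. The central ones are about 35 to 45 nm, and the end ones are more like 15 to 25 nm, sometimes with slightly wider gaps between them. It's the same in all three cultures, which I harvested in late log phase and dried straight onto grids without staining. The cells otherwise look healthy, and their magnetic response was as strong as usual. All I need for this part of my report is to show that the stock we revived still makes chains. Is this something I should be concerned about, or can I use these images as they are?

You can use the images as they are, because that is the normal appearance of wild-type MSR-1 chains. Crystals at the ends are usually younger and still growing, while your central ones are the expected mature size. The wider gaps also fit, since small crystals fill less of their vesicles and attract their neighbours more weakly.

For the report, show a representative whole cell with a scale bar. A suitable caption would be: "Revived MSR-1 formed magnetosome chains in all three cultures, with central crystals of about 35 to 45 nm and smaller, presumably immature crystals at the ends."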